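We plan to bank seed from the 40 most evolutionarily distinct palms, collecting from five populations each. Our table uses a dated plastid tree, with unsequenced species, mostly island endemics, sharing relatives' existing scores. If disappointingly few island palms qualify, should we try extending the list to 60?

Your island values are inherited from another group, and inherited numbers probably miss whatever sets the recipients apart. In neuronal imaging, norms from an older calcium indicator can make healthy animals look impaired when its successor gives smaller peaks.

Island palms could likewise fall short unfairly. Sharing scores can run a third to a half low in tetrapods, although results differ between labs, so in palms it is a suspicion to check.

Before lengthening the list, stop ranking imputed scores on equal terms with tree-derived ones, which may be sound. Sample complete dated trees with missing palms constrained to their genera, and rerank by median fair-proportion distinctiveness. If that is impossible, admit imputed species whose divergence from their closest living relative is older than your cutoff score, and mark those without evidence either way as unresolved.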